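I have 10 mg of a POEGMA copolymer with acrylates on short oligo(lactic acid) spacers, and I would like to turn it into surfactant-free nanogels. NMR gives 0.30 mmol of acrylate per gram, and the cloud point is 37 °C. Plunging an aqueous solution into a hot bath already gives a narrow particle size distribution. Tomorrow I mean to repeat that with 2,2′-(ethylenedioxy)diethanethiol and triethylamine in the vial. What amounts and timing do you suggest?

Change how the ingredients meet: dissolve all three in tetrahydrofuran (THF) and drip that into hot water. Your aqueous route can give nicely sized aggregates that simply redissolve when cooled. Precipitating everything together probably traps the reagents beside the acrylates, although that explanation is unproven.

1. Dissolve your 10 mg in 20 mL of THF.
2. You have 3.0 µmol of acrylate, so add 1.5 µmol of dithiol, about 0.27 mL of a 1 mg/mL THF stock. Follow with catalytic triethylamine.
3. Promptly add the mixture dropwise to 60 mL of vigorously stirred, salt-free water at 70 °C. THF boils at 66 °C, so use a vented flask in a hood.
4. Maintain that temperature for two hours while the solvent evaporates and the links form.

Follow size and scattering intensity through cooling to 20 °C and reheating. Real nanogels swell and contract, whereas unlinked material leaves almost background scattering when cold. These amounts are starting points drawn from a single copolymer, so if the particles disappear, recheck the NMR and adjust the dithiol and amine.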